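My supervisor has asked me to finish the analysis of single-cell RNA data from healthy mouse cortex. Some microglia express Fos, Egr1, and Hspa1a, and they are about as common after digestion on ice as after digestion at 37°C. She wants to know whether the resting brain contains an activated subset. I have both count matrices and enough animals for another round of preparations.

I should repeat the dissociations with 4-thiouridine before calling these microglia activated in the brain. Cold only dampens transcription, and it can leave heat shock induction running while provoking its own response. Our protocols might simply share an artifact. Little is established about its size in cortex, so both need replicates.

I plan on 10 mM label for 30 minutes under foil, followed by methanol fixation, iodoacetamide, and a DTT quench. Fresh transcripts will then carry T-to-C mismatches, and an unlabeled preparation will supply the error rate.

If feasible, I also want cortex homogenized straight after 30 minutes of labeling in living mice, although injection can itself cause stress. Markers heavily labeled there too may just be short-lived. Those heavily labeled only in suspensions point to our handling.

Then I will drop molecules with at least two conversions, recluster without changing settings, and try other cutoffs. If the subset dissolves and its markers were induced, we probably created it. If it survives, I must remember that some new molecules escape labeling.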